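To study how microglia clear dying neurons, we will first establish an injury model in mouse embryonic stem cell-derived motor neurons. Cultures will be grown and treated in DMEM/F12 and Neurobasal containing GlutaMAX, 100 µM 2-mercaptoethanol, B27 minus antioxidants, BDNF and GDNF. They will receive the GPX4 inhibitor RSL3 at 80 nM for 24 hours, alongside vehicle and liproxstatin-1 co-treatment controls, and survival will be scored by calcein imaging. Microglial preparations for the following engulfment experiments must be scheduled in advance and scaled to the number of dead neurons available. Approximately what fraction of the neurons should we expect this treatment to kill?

My first expectation is substantial death, because motor neurons depend on GPX4 and 80 nM RSL3 kills sensitive cells. B27 minus antioxidants removes vitamin E, the most obvious protection. But this is a modest dose, and ferroptosis dose responses are steep, so the rest of the medium could decide the outcome.

GlutaMAX supplies glutamine, which should not block ferroptosis. BDNF and GDNF mainly restrain apoptosis, so I doubt they would prevent it either. Albumin in B27 may lower free RSL3 somewhat, although the drug works in serum-containing media.

That leaves 2-mercaptoethanol, easily carried along as a routine stem cell additive. At 100 µM it is in more than thousandfold excess over RSL3, whose chloroacetamide group reacts with thiols. That reaction is slow at neutral pH, so I would not assume outright quenching. Its effect on the cells concerns me more. It reacts with cystine to release cysteine and form a mixed disulfide, both of which enter independently of the cystine/glutamate antiporter, sustaining glutathione. RSL3 acts downstream of that supply, so a saturating dose should still kill. At 80 nM, however, inhibition may be partial, and plentiful glutathione would support the remaining GPX4. Extra cysteine can also feed persulfides that trap lipid radicals without GPX4. The medium is therefore probably more protective than the supplement's name suggests, although findings on whether 2-mercaptoethanol blunts RSL3 killing vary between labs.

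I would expect little killing, with a working guess of under 20% above vehicle and possibly almost none. I am moderately confident about the direction and much less sure of the number. Liproxstatin-1 cannot expose this protection if there is no death to rescue.

I would not schedule microglia around this treatment yet. I would omit 2-mercaptoethanol during treatment, run one RSL3 titration with the planned controls and the original medium alongside, and scale the preparations to the measured fraction of death that liproxstatin-1 prevents.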